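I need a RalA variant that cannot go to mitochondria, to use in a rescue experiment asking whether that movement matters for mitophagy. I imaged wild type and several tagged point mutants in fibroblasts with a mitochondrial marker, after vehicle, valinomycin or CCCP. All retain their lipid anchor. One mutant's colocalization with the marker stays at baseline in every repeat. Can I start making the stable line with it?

Hold off until you know where that mutant goes. With its anchor intact, it may still travel on vesicles that park just outside mitochondria. Even normal Ral tends to do this after CCCP. Colocalization could then remain at baseline however often you repeated it, and a successful rescue would wrongly persuade you that recruitment is dispensable.

Examine line profiles through mitochondria for each construct and drug. If RalA crests to one side of the marker in any group, measure nearness across the whole set. Detect the puncta and find the gap from each to the closest mitochondrial boundary. Then repeatedly move them to random positions within the same cytoplasmic region and remeasure, because depolarized mitochondria bunch near the nucleus and shorten gaps by chance. Subtract the observed mean gap from the randomized mean, and summarize by independent experiment. Avoid dividing by a perimitochondrial background band, which would count recruited protein against itself.

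Proceed if this difference grows with treatment for wild type but stays unchanged for the mutant, and you have confirmed depolarization in both. If it grows for the mutant too, that variant still gathers near mitochondria and you need another candidate.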